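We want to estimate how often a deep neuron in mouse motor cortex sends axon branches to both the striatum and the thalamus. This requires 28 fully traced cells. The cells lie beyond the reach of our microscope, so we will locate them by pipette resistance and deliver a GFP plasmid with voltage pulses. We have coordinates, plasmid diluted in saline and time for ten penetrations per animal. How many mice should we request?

A resistance rise shows that something is obstructing the tip, but says nothing about whether a cell will survive and express plasmid. A traced axon requires expression, contact with a neuron and a usable fill, so the animal count follows from those three conditions.

Expression matters most. Pulses open the membrane to the pipette's contents, and in mouse cortex saline or artificial cerebrospinal fluid can give normal contacts yet label essentially nothing. Sodium entry may be responsible, though that is untested. Replace the saline with internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add 50–300 ng/µl plasmid and fluorescent dye to reveal clogs, then filter.

Contact comes next. Enter with a 4–12 MΩ pipette at about 150 mbar, reducing to 15 mbar at depth. Advance 2 µm per second until consecutive steps bring resistance 8–10% above baseline. Release pressure without suction. A further rise suggests contact, while a sharp fall means you should clear the tip and search again.

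Because obstructions need not be neurons, record for 1–2 minutes. Test silent contacts with single 2–5 ms pulses of 10–200 nA, and leave those that never spike. Then apply about −12 V in 0.5–2 ms pulses at 50 Hz for one second. Log sites at least 200 µm apart and perfuse after 4–7 days.

Multiplying the stages gives usable cells per mouse, so:

Mice = cells needed ÷ (penetrations per mouse × yield per penetration × usable fraction).

Assuming one labelled neuron per six penetrations, with 0.7 correctly placed and completely filled, gives 28 ÷ (10 × 1/6 × 0.7) = 24 mice, plus pilots. With near-zero yield, no practical number would suffice.

The evidence for this solution choice is narrow, so process two or three brains first, match cells to the log and update both rates. If good contacts yield nothing, check solution and plasmid. If clusters appear, lower the voltage.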